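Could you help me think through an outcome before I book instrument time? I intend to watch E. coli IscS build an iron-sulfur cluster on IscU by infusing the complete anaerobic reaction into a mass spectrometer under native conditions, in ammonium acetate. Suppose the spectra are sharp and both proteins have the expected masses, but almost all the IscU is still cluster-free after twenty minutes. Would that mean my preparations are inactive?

No, good proteins could give you that result. Ammonium acetate inhibits IscS-driven assembly on IscU, and in continuous infusion the reaction has to take place in whatever you spray. IscS loses much of its desulfurase activity in this buffer, which probably contributes.

Before repurifying anything, divide the same preparations among three anaerobic reactions, in 200 mM ammonium acetate, 200 mM ammonium formate, and 50 mM Tris with 150 mM NaCl. Confirm that each is at pH 8.0, keep protein and reagent concentrations identical, and record absorbance at 456 nm for about 25 minutes.

Assembly in Tris/NaCl shows that your proteins work. Only if that reaction also fails should you start troubleshooting proteins, reagents and oxygen exclusion.

The traces also tell you how to proceed. Should acetate keep up with Tris/NaCl, stay with it. Should formate clearly outperform acetate, infuse in formate, reading the MS time course as a trend alongside the optical one. If the two fall equally short, assemble in Tris/NaCl and exchange timed samples into 250 mM ammonium acetate, pH 8, for spraying.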